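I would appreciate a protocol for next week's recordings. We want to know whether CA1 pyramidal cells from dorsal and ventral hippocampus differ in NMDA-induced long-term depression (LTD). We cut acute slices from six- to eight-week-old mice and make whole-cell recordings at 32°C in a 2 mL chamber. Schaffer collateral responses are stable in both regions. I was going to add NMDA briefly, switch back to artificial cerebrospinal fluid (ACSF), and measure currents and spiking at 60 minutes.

The main change I would make is to terminate induction with the NMDA receptor antagonist APV. After washout alone, some neurons can remain irreversibly depolarized. The likely reason is that NMDA clears slowly while depolarization removes magnesium block. If your two regions lose different cells, excluding them could create a misleading difference in LTD.

1. Prepare carbogenated ACSF containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. Prime three lines with ACSF alone, ACSF with 20 µM NMDA, and ACSF with 100 µM APV. Match their delays so that APV enters the chamber just as NMDA delivery finishes.
3. Collect baseline currents, resting potential and spiking at 32°C and 3 mL/min.
4. Deliver NMDA for three minutes while watching the voltage in current clamp.
5. Change straight to APV for five minutes. Do not rinse in between, because your chamber needs about two minutes for 95% exchange.
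6. Run ACSF for the rest of the hour and repeat your measurements.
7. In each region, interleave time-matched controls given only the APV step. Compare changes between groups, since recording alone can raise spike threshold and slow the upstroke.
8. To check specificity, keep APV present throughout induction in separate slices. This should prevent LTD.

Expect strong depolarization and a few minutes of firing, followed by a lasting return to near the original resting potential. APV alone should not shift that potential. Evoked currents should end up roughly a third smaller, with little decline in controls. Recovered neurons may still fire less during long steps, and NMDA receptor responses will be obscured until APV clears.

The washout problem is a qualitative observation, and the individual benefits of APV, magnesium and ascorbate have not been measured. Begin with pilots and log failures to repolarize in every group. If they persist, check when APV really arrives. If LTD is missing, look for premature APV delivery or carryover.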